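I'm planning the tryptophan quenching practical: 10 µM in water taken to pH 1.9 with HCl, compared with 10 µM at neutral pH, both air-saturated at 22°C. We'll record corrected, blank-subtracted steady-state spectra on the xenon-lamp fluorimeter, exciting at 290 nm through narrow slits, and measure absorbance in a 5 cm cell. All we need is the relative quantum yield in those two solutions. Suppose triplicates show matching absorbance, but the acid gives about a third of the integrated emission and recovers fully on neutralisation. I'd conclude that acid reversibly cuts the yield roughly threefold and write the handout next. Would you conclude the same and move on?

A relative quantum yield depends on integrated emission, the fraction of excitation light absorbed and the refractive index. Both samples are essentially water, so the last factor cancels. At 290 nm, 10 µM tryptophan has an absorbance of roughly 0.04 per centimetre, giving about 0.2 in the long cell. That is enough for a meaningful comparison, while inner-filter effects in an ordinary fluorescence cuvette remain small and nearly equal.

Could the signal fall threefold without the yield doing so? Excitation sits on the edge of the absorption band, where a small spectral shift could matter, but matching absorbance there removes that explanation. A shifted emission band is handled by integrating corrected spectra, and blank subtraction removes the water Raman peak. Bleaching or acid decomposition would not reverse on neutralisation, and lamp drift is very unlikely to follow pH through triplicates and recovery.

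Is something other than acidity responsible? The HCl introduces about 13 mM chloride, which is far too weak a quencher of tryptophan to produce this loss. It also remains present after neutralisation, when the fluorescence has returned. Oxygen and temperature are matched. Unbuffered neutral water may drift slightly acidic as it absorbs carbon dioxide, but tryptophan's yield is nearly flat across that range.

Does the result make chemical sense? At pH 1.9 the carboxyl group is mostly protonated, making it a better acceptor of electrons from the excited indole ring, and quenching by free protons can also contribute. A substantial, reversible decrease is therefore reasonable. Steady-state spectra at two pH values cannot apportion the loss between those routes or establish how the lifetimes change. Your conclusion needs neither, however, because the ratio of photons emitted to photons absorbed is defined for each solution whatever mixture of species and decay pathways it contains.

Yes, on those results I would conclude that acidification to pH 1.9 reversibly lowers the fluorescence quantum yield to about a third of its neutral value under your conditions. Go on and write the handout.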